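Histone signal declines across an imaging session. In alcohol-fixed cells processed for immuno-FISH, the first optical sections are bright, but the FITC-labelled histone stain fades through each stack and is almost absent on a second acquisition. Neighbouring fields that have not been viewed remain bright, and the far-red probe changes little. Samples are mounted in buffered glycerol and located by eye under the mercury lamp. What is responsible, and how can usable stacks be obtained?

The FITC is photobleaching. Loss confined to viewed fields shows that light is responsible, and the stable far-red probe fits with FITC being the vulnerable dye. Buffered glycerol offers little protection, and searching under the mercury lamp uses up signal before the stack begins. Each section then exposes the whole depth of the cell, so later planes are already faded.

For the next attempt, make these changes in order:

1. Remount in antifade. Soak off the coverslip in PBS or 2× SSC and use Vectashield or ProLong, or 90% glycerol containing about 2% DABCO or 0.5% n-propyl gallate at pH 8 to 8.5, since FITC dims in acid. A non-setting medium best preserves nuclear height. Check the far-red signal afterwards, as Vectashield can dim some cyanine dyes. Unviewed areas of your existing slides should still be usable.
2. Stop searching in the FITC channel. Find cells by transmitted light or a dim far-red camera preview, and close the shutter between looks. Set exposure on a field you can sacrifice.
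3. Reduce the light per stack. Start at about a quarter of the present excitation, and compensate with camera binning or detector gain. Use little averaging, limit the stack to the nucleus, and take steps of about 0.3 µm. Acquire FITC before DAPI, if you use it.
4. Replace FITC with Alexa Fluor 488 at the next staining. It uses the same filters and is much more photostable.

To check the result, take two consecutive stacks of a fresh field and compare matching planes. A loss below about 10% is adequate for most purposes. If deeper planes remain dim even when you acquire them first, the remaining problem is probably refractive index mismatch, so match the mountant to the objective.

Software bleach correction can tidy mild fading for display, but repeat the badly faded stacks before measuring histone intensity.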